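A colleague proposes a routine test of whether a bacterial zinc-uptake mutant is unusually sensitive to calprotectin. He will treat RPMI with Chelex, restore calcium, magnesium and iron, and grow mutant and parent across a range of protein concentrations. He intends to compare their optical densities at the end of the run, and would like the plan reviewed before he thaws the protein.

The plan needs one important change: the main series should contain 25 µM manganese, still with no added zinc.

As drafted, it keeps both metals scarce. In that medium, Acinetobacter baumannii ATCC 17978 and its ΔznuB mutant both grow weakly even without calprotectin, and the mutant's heightened sensitivity goes unseen. Manganese makes it visible, for reasons that remain unresolved. Two overlapping curves from the present design would therefore be poor grounds for dismissing a transporter. For another strain, species or gene, the supplement is a starting point that needs confirming.

The revised protocol runs as follows.

1. Make up the Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄.
2. Dilute calprotectin in a buffer of 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Combine medium and protein solution four to one, for final doses from 0 to 400 µg/mL.
3. Bring every well of the main series, including the zero dose, to 25 µM manganese.
4. Subculture the overnight growth 1:20 for an hour in Chelex-treated RPMI with no metals added, then inoculate the wells at 1:50.
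5. Set up three control conditions alongside: neither manganese nor zinc, 25 µM zinc by itself, and both at 25 µM.
6. Record whole curves and examine them before any normalization. Then divide growth at 10–12 hours by the zero-dose value for that strain in that medium.

Laboratories have not all seen the same effect, so he should use the controls to judge it in his own strains and medium. At 100 µg/mL, he should look for the clearest separation with manganese alone and for protection of both strains by zinc. He should also confirm that manganese costs the mutant no growth at the zero dose.

With manganese in the main series and those controls on the plate, he should thaw the protein and proceed.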